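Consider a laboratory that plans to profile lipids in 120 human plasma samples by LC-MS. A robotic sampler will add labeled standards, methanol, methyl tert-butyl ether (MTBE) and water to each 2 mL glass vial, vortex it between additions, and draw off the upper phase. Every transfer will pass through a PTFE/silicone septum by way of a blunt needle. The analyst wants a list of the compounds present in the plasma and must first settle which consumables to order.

A list compiled straight from these runs would credit the plasma with intense polysiloxane peaks that come mainly from the septa. The inert PTFE face does not protect an extract that is repeatedly pierced and vortexed with MTBE.

Order plain PTFE discs with no backing, which lower these peaks more than 100-fold. Order a conical side-port needle (point style 5) too, because blunt needles occasionally core the discs and clog the syringe. The needle evidence is qualitative, but the side-port design works consistently.

The discs do not reseal. Add the standards beforehand, hold waiting vials at 4°C, and weigh a pierced vial of solvent across the longest wait, since ratios to standards can hide evaporation. If the loss matters, try a shorter wait first.

Before using any plasma, take blanks through every puncture and vortex step with each closure, and compare the series of ions spaced 74.019 Da apart. If both are low, keep the septa. If both are high, examine the solvents, other vials and LC system. If the discs lower the series sharply, adopt them with the new needle.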